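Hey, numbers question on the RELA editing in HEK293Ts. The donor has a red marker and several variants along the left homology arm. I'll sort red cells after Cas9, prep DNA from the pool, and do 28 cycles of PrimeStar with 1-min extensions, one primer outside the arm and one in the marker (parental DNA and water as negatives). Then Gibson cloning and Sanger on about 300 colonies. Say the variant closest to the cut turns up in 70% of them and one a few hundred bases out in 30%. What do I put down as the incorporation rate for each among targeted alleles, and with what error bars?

The main thing to consider is template switching, where an unfinished strand primes on another molecule and makes a chimera. Among targeted alleles, this reshuffles which variants appear together, but a variant is about as likely to be gained as lost. The templates have the same primer sites and essentially the same length, so the error really should cancel for per-site frequencies. It wouldn't cancel if you were inferring conversion tracts from individual clones.

Switching onto other templates is less symmetrical. Untargeted alleles could contribute wild-type sequence, while leftover or randomly integrated donor could contribute variants. Your parental and water negatives don't test this, because neither contains donor. However, each of those templates has only one primer site and is copied linearly, while true junctions multiply exponentially. Switching is most frequent in late cycles, when true amplicons vastly outnumber them. To shift your answer beyond sampling error, roughly a tenth of the clones would have to arise this way, which is unlikely with 28 cycles and adequate extension unless donor is still very abundant. Parental DNA spiked with a realistic amount of donor is a cheap check and should give no band.

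The other limit is how many independent alleles the colonies represent. With thousands of independently edited cells and a hundred nanograms or so of DNA, sampling 300 colonies dominates the error. A pool descended from only a few dozen cells would need wider intervals, but an ordinary bulk HEK293T sort should be well clear of that.

I would put down 70% for the near variant and 30% for the far one, among marker-bearing targeted alleles. Each has a binomial standard error of √(0.7 × 0.3/300), or 2.6 percentage points, giving 95% confidence intervals of about 65–75% and 25–35%. Use the number of readable clones as the denominator, and label the bars as sampling error within this pool.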